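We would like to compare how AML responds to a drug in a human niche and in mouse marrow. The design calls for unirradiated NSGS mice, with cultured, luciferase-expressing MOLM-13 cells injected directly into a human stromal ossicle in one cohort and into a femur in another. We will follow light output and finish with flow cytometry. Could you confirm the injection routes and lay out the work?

Both routes are fine. Direct injection causes trouble in unirradiated NSGS mice when the inoculum is unsorted, poorly engrafting patient AML protected only by brief OKT3 treatment. The patient's T cells can then expand and cause graft-versus-host disease. Labs differ in what they see with that material, so it calls for intravenous delivery and an in-house CD3 check. MOLM-13 is a cell line and brings no human T cells with it. You therefore need neither OKT3 nor a different route.

1. Implant the stromal scaffolds and let them develop for 6–8 weeks. Six weeks works with 2.5 µg BMP-2 per scaffold, while four weeks leaves little or no marrow space. Use mice of matching age for the femoral cohort.
2. Confirm that the culture is authenticated, free of mycoplasma and expressing luciferase. Collect it during active growth, then wash and count the viable cells.
3. Inject the same cell number into each ossicle or femur, in a small volume, using your approved anesthesia and analgesia. Deliver it slowly to limit leakage.
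4. Start imaging within the first week. MOLM-13 progresses over weeks, so the six-month schedule for weak patient samples does not apply.
5. Once a signal is established, randomize mice within each cohort to drug or vehicle. Compare each site with its own baseline and vehicle group, because light escapes differently from a subcutaneous implant and a femur.
6. Check weight, mobility and implant size frequently. Harvest on a preset day, or earlier if an animal reaches a humane endpoint.
7. Process ossicles and mouse marrow separately, and quantify human CD45+CD33+ cells in each.

Your question depends on starting the leukemia at a known site, so go ahead with the ossicle and femoral injections.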